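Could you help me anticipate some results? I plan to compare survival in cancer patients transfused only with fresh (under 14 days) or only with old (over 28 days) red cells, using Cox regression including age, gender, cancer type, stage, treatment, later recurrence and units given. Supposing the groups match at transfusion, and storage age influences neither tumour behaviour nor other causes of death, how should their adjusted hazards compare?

Let's draw the arrows from the blood bag to death. Storage brings haemolysis, potassium leakage and plasticiser leaching, but we have assumed that none of this affects tumours or other mortality. Irradiation shortens shelf life and could steer particular patients towards fresh units, but we have also assumed that the groups match.

Next we look at recurrence, which happens after transfusion. Adjusting for it could hide an effect running from storage age through recurrence to death. That requires an arrow from storage age to recurrence, and here we have none, so there is nothing to hide and no spurious path opened by adjusting. It would matter if we were testing for a real effect on tumours.

Then we consider the word "only". Patients who live longer and receive more units are likelier to get mixed ages and be excluded, especially from whichever group draws on scarcer stock. But if units are issued without regard to prognosis, that selection works through the number received, which is in our model. At the same unit count, the groups remain comparable, so little bias should remain if that term is fitted sensibly.

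We should therefore expect essentially equal adjusted hazards, with a hazard ratio for old versus fresh blood near 1, give or take sampling error.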